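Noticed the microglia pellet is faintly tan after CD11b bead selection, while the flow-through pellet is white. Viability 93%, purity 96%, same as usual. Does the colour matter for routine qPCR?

No, it doesn't matter for routine qPCR. The tan colour is almost certainly the iron oxide in the CD11b beads, which stay on the selected cells, and that is why the flow-through pellet is white. With your usual viability and purity, the prep sounds fine.

Lyse and extract as normal, since a standard column or TRIzol extraction leaves the beads behind and there's no need to remove them first.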